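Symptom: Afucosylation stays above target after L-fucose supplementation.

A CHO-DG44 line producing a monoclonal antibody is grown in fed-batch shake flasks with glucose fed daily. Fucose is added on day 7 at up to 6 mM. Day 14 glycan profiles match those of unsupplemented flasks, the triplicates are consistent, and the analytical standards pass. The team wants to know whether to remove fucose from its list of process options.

Reporting "fucose has no effect" would extend a result from one dosing regimen to all of them. Fucose can fail as a small addition yet succeed as a sizable portion of the fed sugar.

Possible cause: Fucose may be too scarce relative to glucose. This is unproven, as total dose and timing could also be responsible.

Remedy:

1. From day 7, substitute fucose for 0, 8, 17, 33 and 67% of each daily glucose dose by mass. Divide each sugar's mass by its stock concentration to obtain volumes.
2. Check osmolality, viability and glucose. Correct depletion by substituting less, since extra glucose changes the tested mixture.
3. Subtract high-mannose from total afucosylated glycans before normalizing to controls, because fucose can lower both.
4. Select the lowest effective level, probably near the middle. Higher levels can sacrifice roughly 20% of titer.
5. Verify it with the production line in pH-controlled bioreactors.

Check: Findings vary among laboratories. Include flasks with equal fucose doses and timing but uncut glucose to see whether substitution matters locally.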